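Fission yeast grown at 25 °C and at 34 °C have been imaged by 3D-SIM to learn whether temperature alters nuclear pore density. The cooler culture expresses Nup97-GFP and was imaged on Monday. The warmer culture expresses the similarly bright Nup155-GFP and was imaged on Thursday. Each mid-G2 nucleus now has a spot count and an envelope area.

Write observed density approximately as D = ρ × m × e, where ρ is true density, m is a marker factor, and e is an experiment factor. Neither brightness nor subcomplex predicts m.

The present comparison gives D₃₄/D₂₅ = (ρ₃₄/ρ₂₅) × (m₁₅₅/m₉₇) × (e₂/e₁), which leaves temperature entangled with two unknown ratios.

Both become one when the cultures share a marker and an experiment. Therefore, image one strain at both temperatures together, divide by the 25 °C mean, and replicate independently. Cancellation is approximate because crowded pores merge. Evidence about m is sparse, so measure a fresh baseline whenever the marker changes.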